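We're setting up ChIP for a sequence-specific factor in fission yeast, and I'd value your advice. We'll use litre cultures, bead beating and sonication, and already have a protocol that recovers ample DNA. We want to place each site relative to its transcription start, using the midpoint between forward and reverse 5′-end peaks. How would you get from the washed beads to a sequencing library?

Low yield is what usually drives this choice, but your recovery removes that pressure.

I would start from your midpoint. Halfway between two ends is a useful estimate only while the target lies between them. A preparation that cuts again, without discarding the pieces that miss the target, undermines the calculation.

In your experiment the target is the crosslink, and the step to beware of is on-bead tagmentation. For the few yeast factors examined, it puts forward and reverse ends on both sides of sites and favours longer inserts. Probably Tn5 grips the cut pieces so that washing fails to separate them. I would suspect the same with your factor, which could make a fixed distance from the transcription start look variable.

Attach adapters to the sonicated ends by ligation, as tagmentation is more likely to blur your positions than sharpen them. Keep the shearing short and consistent, elute, undo the crosslinks and purify. Follow with end repair, A-tailing, T4 ligase and indexing PCR, and keep short inserts during cleanup. Before scaling up, subtract background and count forward ends left of isolated motifs plus reverse ends right of them. They should make up nearly all ends in the window, while about half would mean complete mixing.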